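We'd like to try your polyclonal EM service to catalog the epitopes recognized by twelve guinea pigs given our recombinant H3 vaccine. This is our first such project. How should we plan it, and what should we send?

I'd map each animal separately by negative stain at the peak response, about two weeks after the final boost. Start with two or three animals as a pilot, since digestion conditions may need adjusting for guinea pig IgG. Pooling is cheaper if you only want an overall catalog, but it hides individual differences and dilutes uncommon responses.

Aim to send 1 mL of serum per animal, or 2 mL from terminal bleeds to allow repeats, plus pooled preimmune serum as a control. Around 0.5 mL can work with strong responders. Ship aliquots on dry ice and keep some back. Include the immunization schedule, adjuvant, and any ELISA or HAI titers.

For antigen, budget 0.5 to 1 mg of vaccine-matched, adjuvant-free HA at about 1 mg/mL in PBS or TBS, with construct details and a size exclusion trace. Soluble, stabilized trimers work best. Full-length HA forms rosettes that complicate mapping, so in that case supply a matching ectodomain. Mention any tags or trimerization domain, because these attract antibodies too.

We purify IgG, digest it to Fab, and image the purified HA complexes. Expect assignments to regions such as the receptor binding site or stem, though rare specificities can be missed, so report empty sites as not detected with this HA. With HIV Env, a related trimer can reveal responses the matched one misses. That may not hold for HA, but if completeness matters, send a second H3 your sera bind and we can map it separately in the pilot to see whether it adds sites. Residue-level detail needs cryo-EM on selected animals.

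Send the antigen first, so any problems surface before serum is used.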